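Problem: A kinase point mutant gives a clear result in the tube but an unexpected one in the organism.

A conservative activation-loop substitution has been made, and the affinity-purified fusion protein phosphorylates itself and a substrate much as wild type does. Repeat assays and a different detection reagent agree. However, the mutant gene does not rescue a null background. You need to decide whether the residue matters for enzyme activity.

Possible cause: The tag may affect the mutant differently from wild type. One mutant can be active with MBP and almost inactive with GST while wild type tolerates both. Repeats and new reagents leave the construct unchanged, so they preserve any such bias. How common this is remains unknown.

Remedy: Change the tag first. Produce wild-type, mutant and kinase-dead proteins with two tags in parallel, and remove the tag from an aliquot of each. Measure linear rates of self-phosphorylation and substrate phosphorylation at matched molarity. Compute (mutant − dead) / (wild type − dead) for every format, using independent preparations to estimate the noise.

Interpretation: Uniformly negligible values support a requirement in vitro, and uniformly retained activity means that the substitution is tolerated. Report anything else as construct-dependent, and check stability, aggregation and loop phosphorylation. Aspartate or glutamate replacements may not help, because they can inactivate a kinase even where a conservative change is harmless.

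Also confirm that the rescue used the native promoter and gave protein levels comparable to a wild-type rescue. Its failure could still reflect lost regulation.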